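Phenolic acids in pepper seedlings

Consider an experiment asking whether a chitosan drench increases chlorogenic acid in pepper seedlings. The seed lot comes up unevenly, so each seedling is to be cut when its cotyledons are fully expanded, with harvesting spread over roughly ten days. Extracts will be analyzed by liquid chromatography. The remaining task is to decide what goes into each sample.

A shared appearance does not guarantee shared chemistry. In melon, sprouts reaching one stage a week apart differ severalfold in phenolic acids and can respond differently to salt. Whether pepper behaves similarly needs checking. Grow four untreated and four drenched trays, cut early and late seedlings at the same stage, and assay each group's chlorogenic acid per unit dry mass. Pool for this lot and dose only if both concentrations and drench responses agree too closely to affect your conclusion. If they disagree, or the readings cannot tell you, keep the groups apart and analyze cohort as a factor.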